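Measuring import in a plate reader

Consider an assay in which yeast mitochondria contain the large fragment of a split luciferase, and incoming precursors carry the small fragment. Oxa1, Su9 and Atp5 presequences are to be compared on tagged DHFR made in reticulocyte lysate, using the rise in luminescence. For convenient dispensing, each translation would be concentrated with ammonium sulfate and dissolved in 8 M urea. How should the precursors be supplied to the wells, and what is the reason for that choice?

The usual approach is to denature every precursor so that all start alike, but this changes their import unequally. In protease-protection assays, the treatment lowers import of Oxa1 and Su9 DHFR fusions and raises that of Atp5, so that Oxa1 loses its advantage over Atp5. A different detector cannot undo a change in import, although the effect on tagged constructs needs its own check.

Prewarm the mitochondria in the wells and dispense untreated lysate last, with matched precursor inputs and controls lacking membrane potential. Avoid a warm dilution plate, since Oxa1-DHFR diluted 100-fold at 30°C without mitochondria aggregates within ten minutes. To check the tagged constructs, import equal treated and untreated inputs from one translation and compare their protected mature bands on a gel.

The loss of import is established, but its cause is not. Treatment may remove helpful lysate factors, such as TOMM34, which binds the Oxa1 presequence and supports import of untreated Oxa1-DHFR. Alternatively, precursors may aggregate during precipitation or on dilution from urea. Under either explanation, run the comparison from untreated lysates.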